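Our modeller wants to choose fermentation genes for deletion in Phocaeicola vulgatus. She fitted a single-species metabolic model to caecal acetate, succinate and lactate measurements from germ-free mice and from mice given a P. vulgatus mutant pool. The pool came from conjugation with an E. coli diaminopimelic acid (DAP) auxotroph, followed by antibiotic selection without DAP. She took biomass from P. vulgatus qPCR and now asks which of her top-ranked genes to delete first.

Ordinarily one would take the highest-ranked genes, but this fit credits every metabolite difference to P. vulgatus. The E. coli donor can outlast that selection and colonise mice without registering in her qPCR. How commonly it does so is unclear, but it could distort all three acids and hence the ranking.

Before any cloning, she should shotgun-profile the caecal DNA, including germ-free, blank and donor-spiked controls, and verify E. coli hits by donor markers and culture. She should also plate the outgrown inoculum aerobically with and without DAP. Growth requiring DAP suggests donor, and other growth suggests escape or contamination. Clean plates cannot replace the animal test.

If only P. vulgatus is detected, she can record the detection limit and use her ranking. If both are present, she should report a mixed exposure, calculating loads as genome-size-corrected read fractions times cytometric cells per gram. Loads cannot apportion the acids, because the species may interact. She should refit to mice given pure wild type or a verified donor-free pool, and then choose genes.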